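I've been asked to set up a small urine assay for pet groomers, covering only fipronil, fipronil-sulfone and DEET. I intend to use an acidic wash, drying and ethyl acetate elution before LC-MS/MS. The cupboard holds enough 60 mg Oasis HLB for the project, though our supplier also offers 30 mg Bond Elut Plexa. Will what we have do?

The choice would matter if I had a target such as bisphenol S or 4′-hydroxy-3-phenoxybenzoic acid, which this protocol recovers far better from urine on Plexa. It would matter in the other direction for 5-hydroxy-imidacloprid.

My list stops at fipronil, its sulfone and DEET, and none of those differs sharply between the two sorbents. Buying a second cartridge would gain me little. I'll record recovery during normal validation, using spikes before and after extraction, and go ahead with the HLB in the cupboard.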